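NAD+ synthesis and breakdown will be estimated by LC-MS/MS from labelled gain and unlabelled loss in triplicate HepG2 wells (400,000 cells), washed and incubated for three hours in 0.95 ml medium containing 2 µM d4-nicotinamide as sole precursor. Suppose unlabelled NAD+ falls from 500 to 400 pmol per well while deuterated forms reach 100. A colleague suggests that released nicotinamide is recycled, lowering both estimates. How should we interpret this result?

Recycling would hide both breakdown and synthesis, because an unlabelled molecule that is cleaved and rebuilt looks unchanged. Its importance depends on how much released nicotinamide competes with the tracer. The medium supplies 1,900 pmol of d4-nicotinamide, against about 100 pmol released over three hours. Unlabelled material therefore reaches about 5% of the precursor by harvest and averages roughly 2.5%. Only about 3 pmol would be reincorporated, whereas a twofold underestimate would require half the precursor to be unlabelled throughout.

Released nicotinamide could be recaptured before leaving the cell, making dilution greater than this calculation suggests. However, nicotinamide crosses membranes readily, and roughly a microlitre of cells is exchanging with about a thousand times that volume of medium. Substantial recapture would require salvage to compete with this rapid exchange, and nothing here indicates that it does.

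The result is best read as a steady 500 pmol pool with balanced synthesis and breakdown, each showing about 100 pmol in three hours, or 33 pmol per hour per well. Allowing for breakdown of newly labelled molecules gives a rate constant of ln(500/400)/3, or 0.074 per hour. This corresponds to about 37 pmol per hour per well and a half-life near nine hours. The colleague has the direction right, but the likely bias is only a few percent and does not change the interpretation.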